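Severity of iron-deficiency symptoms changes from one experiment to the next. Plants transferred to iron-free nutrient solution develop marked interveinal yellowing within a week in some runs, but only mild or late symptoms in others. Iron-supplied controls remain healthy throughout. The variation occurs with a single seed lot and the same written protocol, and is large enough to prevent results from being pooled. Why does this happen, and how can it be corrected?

The most likely cause is a varying amount of iron reaching the plants despite the iron-free recipe. Traces are enough to delay symptoms, and controls cannot reveal them. Check these causes in order:

1. Iron carries over on roots and in plant reserves. Transfer at a fixed growth stage after a modest supply, such as 20 µM chelated iron. Wash roots for five minutes in 1 mM EDTA, then rinse well.
2. Water, salts or vessels introduce iron. Use ultrapure water, reserve single lots of high-purity salts, and soak dedicated plasticware overnight in about 1 M HCl before rinsing.
3. Light and growth rate differ, and dimly lit plants stay greener. Fix the light at leaf height and temperature.
4. Plants per litre differ. Crowded Arabidopsis stays greener, probably because each plant gets less manganese and zinc, which enter through the iron-uptake system and worsen yellowing. Keep both at full strength and fix the volume per plant, at about 400 ml for strong symptoms. Other species may differ, so trial a few densities.
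5. The solution changes. Higher pH and phosphate can also worsen chlorosis, so buffer with 1 to 2.5 mM MES near pH 5.8 and renew every three days.

To separate them quickly, compare washed and unwashed roots in both your usual and a scrupulously clean solution, all at one density. A washing effect indicates carryover, a solution effect indicates contamination, and no effect points to density or other growth conditions.

If variation persists, add 100 to 300 µM ferrozine to trap residual iron. Measure chlorophyll in the same young leaf each time, and include run as a block when combining results.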